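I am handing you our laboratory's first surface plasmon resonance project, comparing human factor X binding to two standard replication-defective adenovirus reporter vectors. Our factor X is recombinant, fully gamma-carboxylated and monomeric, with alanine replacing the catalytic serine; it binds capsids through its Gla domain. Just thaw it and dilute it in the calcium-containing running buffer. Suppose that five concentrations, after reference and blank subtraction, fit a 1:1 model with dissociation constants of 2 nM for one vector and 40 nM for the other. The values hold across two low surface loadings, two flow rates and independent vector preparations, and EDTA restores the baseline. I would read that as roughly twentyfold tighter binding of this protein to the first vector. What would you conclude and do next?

Your reading depends on what reaches the chip and what holds it there, so I will start at the thawed tube. Factor X preparations can contain activated protease that might damage the protein or capsid, but yours lacks the catalytic serine. It is fully carboxylated, and dilution into calcium lets the Gla domain adopt its binding conformation. If some protein were inactive after thawing, both dissociation constants would shift by the same factor, leaving their ratio intact.

The protein then flows over what I take to be immobilized vectors. Each capsid offers hundreds of potential sites, since factor X is known to bind hexon, and that raises the possibility of avidity. However, a monomer binding through one Gla domain has no obvious way to bridge sites. Closely packed sites could still cause local depletion or rebinding, but substantial transport effects should generally disturb the fit or change with flow and loading. You see neither. Different amounts of captured virus would alter the maximum response without altering the affinity.

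Could something accompanying the vectors be responsible? Variable debris or damaged particles would be unlikely to give the same constants in independent preparations. Any serum factor X carried over from production should come off in EDTA. Storage buffer effects and binding to the chip itself are addressed by your subtractions and would hardly mimic two different, reproducible 1:1 interactions.

Finally, EDTA removes the calcium and the signal returns to baseline. That fits Gla-dependent binding and argues against accumulating aggregate or loss of virus. A restored baseline alone would not prove that the surface remains active, but appreciable deterioration should have spoiled the agreement across concentrations and runs.

None of these alternatives explains a twentyfold difference. I would conclude with good confidence that this factor X binds the first vector roughly twentyfold more tightly under your buffer and temperature conditions. My next step would be to write up the 2 nM and 40 nM values with the sensorgrams, fits and variation between preparations, without adding an experiment.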